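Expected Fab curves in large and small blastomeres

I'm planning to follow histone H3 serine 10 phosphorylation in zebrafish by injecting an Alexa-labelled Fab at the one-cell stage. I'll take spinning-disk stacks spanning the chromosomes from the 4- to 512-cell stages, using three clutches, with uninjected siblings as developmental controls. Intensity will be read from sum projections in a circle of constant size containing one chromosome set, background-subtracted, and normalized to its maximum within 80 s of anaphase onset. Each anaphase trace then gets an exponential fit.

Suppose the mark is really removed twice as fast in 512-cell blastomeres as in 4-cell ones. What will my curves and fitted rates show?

The obvious expectation is that both sets of curves start near 1 and fall as the Fab leaves the chromosomes, with the 512-cell curves falling about twice as fast. Fabs used for this kind of imaging typically exchange within seconds, so they can follow a mark that disappears over a minute or more. Normalizing each trace removes differences in absolute brightness without changing its exponential rate constant.

What could undo this is chromosome decondensation. Chromatin spreads out as mitosis ends, making each pixel dimmer even if no phosphate has been removed. If that dimming entered your measurement, and its timing differed between stages, it could be mistaken for a difference in dephosphorylation.

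For that to happen, though, you would have to be measuring local brightness, as with a maximum projection, or labelled chromatin would have to leave the measured volume. Your stacks span the chromosomes, you sum through their depth, and your circle contains the whole set. If the same bound Fab spreads over twice the area within that circle, twice as many pixels each carry half the signal, and the total is unchanged. The mean is also unchanged because the circle's area is constant, and background subtraction takes out the contribution of free Fab. Decondensation therefore rearranges the signal within your region without appreciably lowering it.

The straightforward expectation holds. Your 512-cell curves will be steeper, with fitted rate constants about twice those at the 4-cell stage and half-lives about half as long. For illustration, if the 4-cell rate were 0.01 per second, giving a half-life of about 70 s, the 512-cell rate would be about 0.02 per second, giving about 35 s. Seventy seconds into the decline, the large blastomeres would retain roughly half their signal and the small ones roughly a quarter.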